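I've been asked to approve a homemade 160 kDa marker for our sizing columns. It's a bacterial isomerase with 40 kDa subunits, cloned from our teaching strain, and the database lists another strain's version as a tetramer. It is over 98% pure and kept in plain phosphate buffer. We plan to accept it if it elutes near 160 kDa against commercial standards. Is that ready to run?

Contaminants would be most people's concern, but at that purity they won't supply the main peak.

What bothers me is certifying identity by travel alone. Different things can move together and inherit the expected name. On chromatography plates, a fungal metabolite can sit exactly where auxin does, betrayed by staining a different colour.

My equivalent would be a larger assembly that is compact or dissociates during the run. We would label it with too low a mass, and its position might drift with loading.

So the plan needs more. A hexamer can match both a four-subunit estimate and a tetrameric structure, and one strain's extra cysteine can produce that switch. I'll align the sequences, run gels with and without reductant, and get native masses at 0.5, 5 and 40 µM, backed by light scattering. I'll approve it only if one species persists across our loading range and redox conditions.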